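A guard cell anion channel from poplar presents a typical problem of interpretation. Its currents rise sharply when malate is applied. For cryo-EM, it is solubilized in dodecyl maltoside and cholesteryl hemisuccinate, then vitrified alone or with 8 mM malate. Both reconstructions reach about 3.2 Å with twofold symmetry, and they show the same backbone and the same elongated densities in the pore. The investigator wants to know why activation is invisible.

Two structures can agree because both samples contain the same competitor. Cholesteryl hemisuccinate (CHS) can insert its sterol into fenestrations, the lateral openings of a pore, while its succinate binds the arginines that coordinate malate. This appears to favor a few lipid-plugged states. Comparing nominal concentrations is misleading, since CHS is concentrated in the micelle surrounding the protein. Test this possibility before invoking the absent membrane potential.

1. Examine the existing maps for sterols with head groups against likely malate-binding residues. Malate density elsewhere in the pore does not rule out competition.
2. Prepare the channel without CHS, starting at solubilization. This is the essential step. Keep other conditions fixed as far as possible; extraction in dodecyl maltoside followed by exchange into lauryl maltose neopentyl glycol (LMNG) is one workable route. Collect data with and without malate, or ligand binding and CHS removal will be confounded.
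3. Classify on the pore and fenestrations with no imposed symmetry, giving old and new datasets equal effort. Symmetry smears asymmetric lipids, and unplugged particles may be a minority. Judge classes by pore contents and side chains, because backbones may differ by only about 1 Å.
4. Assign the leftover densities. A chain of 16–18 carbons suggests phospholipid, whereas LMNG tails have about ten. Lipid extraction and tandem mass spectrometry can establish that a lipid is present, though not where it sits.
5. Calculate pore radii with the modeled lipids included and then deleted. Bare chloride requires about 1.8 Å. A pore that passes this threshold only after deletion is plugged by lipid.
6. Probe the proposed contacts by mutagenesis and patch clamp, and simulate permeation under voltage. Width alone does not prove conduction.

Pending these experiments, report only that no malate-dependent change was detected in CHS. The competition is inferred from overlapping sites in one channel, and lipid gating in native membranes remains hypothetical. Suspect it chiefly where the ligand site is accessible from the membrane. If omitting CHS has no effect, proceed to bilayers and voltage.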